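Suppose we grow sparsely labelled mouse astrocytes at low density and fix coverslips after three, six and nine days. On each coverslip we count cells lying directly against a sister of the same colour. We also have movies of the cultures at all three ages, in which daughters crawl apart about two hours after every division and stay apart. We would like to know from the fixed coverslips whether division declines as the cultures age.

Ask yourselves how long a pair survives. In maturing mouse cortex, sisters separate less and less, so pairs remain common even when division has nearly ceased. Our movies, however, show the same brief lifetime at every age. Old pairs cannot accumulate, and the straightforward reading holds.

So we calculate 100 × paired cells / labelled cells scored, and compare ages across independent cultures. If that percentage halves, we conclude that divisions are occurring at roughly half the rate per cell.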